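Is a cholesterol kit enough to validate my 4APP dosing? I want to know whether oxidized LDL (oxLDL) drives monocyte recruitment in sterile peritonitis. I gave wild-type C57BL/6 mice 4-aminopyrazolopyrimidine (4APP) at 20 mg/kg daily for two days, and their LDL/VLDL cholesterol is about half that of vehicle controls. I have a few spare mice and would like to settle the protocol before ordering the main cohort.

Best answer: The kit confirms that the drug acted, but your mice may have as much oxLDL as ever. They keep oxidizing the LDL that remains. Relative to vehicle:

Total oxLDL ≈ LDL concentration × oxidation per unit of LDL.

With this regimen, oxidation per unit can nearly double, giving 0.5 × 2 = 1. Unchanged recruitment would then tell you nothing about oxLDL.

Use your spare mice for a pilot. Collect blood straight into EDTA and antioxidants. Dot blot equal plasma volumes with E06, which recognizes oxidized phospholipids, and with an antibody against apolipoprotein B (apoB). Include native and oxidized LDL standards. Accept the protocol only if oxLDL per mL falls beyond a cutoff set from assay precision and vehicle variation. Report E06/apoB separately, since it describes each particle.

If the total holds steady, reduce oxidation too, for example with mice lacking the oxidase Nox2, comparing drug with vehicle within each genotype. Evidence for this offset is limited and its cause is unknown, so let your pilot decide.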